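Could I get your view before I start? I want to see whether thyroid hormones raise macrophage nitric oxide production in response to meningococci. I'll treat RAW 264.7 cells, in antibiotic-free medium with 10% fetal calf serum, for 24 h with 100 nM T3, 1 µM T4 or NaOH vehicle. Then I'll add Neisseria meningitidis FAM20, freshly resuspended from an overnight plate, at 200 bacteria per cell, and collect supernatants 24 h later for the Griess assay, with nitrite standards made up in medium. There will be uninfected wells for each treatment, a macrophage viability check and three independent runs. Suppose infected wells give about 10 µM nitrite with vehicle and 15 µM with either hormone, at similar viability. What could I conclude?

The tempting reading is 50% more nitric oxide, but Griess measures only the nitrite left in the well, and your bacteria are alive. Meningococci reduce nitric oxide through NorB, and many strains also reduce nitrite through AniA. Could that be enough to matter? You start with 200 per macrophage and allow 24 hours without antibiotics, so they should become dense and deplete oxygen, which favours those pathways. Removing several micromolar is quite plausible, and your whole difference is 5 µM.

Would the loss be equal across treatments? I couldn't assume so. If hormone-treated macrophages restrain the bacteria better, more nitrite could remain with no change in production. Your standards, uninfected wells and viability check wouldn't reveal that.

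I'd add killed bacteria as a parallel stimulus, count viable bacteria at harvest, measure iNOS, and test nitrite recovery from bacteria-only wells. Higher nitrite with killed bacteria would support increased production.

As planned, you could conclude that the hormones increase net nitrite accumulation in infected cultures, but not that the macrophages make more nitric oxide.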